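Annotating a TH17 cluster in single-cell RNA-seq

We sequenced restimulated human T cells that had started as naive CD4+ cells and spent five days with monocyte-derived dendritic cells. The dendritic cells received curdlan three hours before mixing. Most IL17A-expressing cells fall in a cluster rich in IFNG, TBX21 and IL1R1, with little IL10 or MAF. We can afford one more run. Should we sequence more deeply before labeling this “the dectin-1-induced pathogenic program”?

Use that run to compare 3 h with 48 h dendritic cell priming, plus 3 h priming with active TGF-β1 (20 ng/ml) added to the co-culture. Match donors across conditions, include unstimulated controls, and stagger stimulation so that all T cells get the same five days.

Deeper sequencing would only describe the same cultures more precisely. TGF-β activation lags dectin-1 stimulation by many hours, and T cells that begin responding during the lag lean toward IFN-γ co-production. Your cluster could therefore reflect when you mixed the cells.

For each donor and condition, count IL17A-expressing cells and calculate the proportion also expressing IFNG. Confirm this by protein staining, because transcripts drop out. Then score IFNG, TBX21, IL1R1 and CXCL3 against IL10, MAF and PTGDS. A shift toward the second set with both long priming and TGF-β1 supports the timing explanation.

Evidence for the exact interval is thin, so check beforehand with reporter cells when active TGF-β appears in your cultures. Put the priming duration in the cluster's description, and remember that an expression signature does not show that cells cause disease.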